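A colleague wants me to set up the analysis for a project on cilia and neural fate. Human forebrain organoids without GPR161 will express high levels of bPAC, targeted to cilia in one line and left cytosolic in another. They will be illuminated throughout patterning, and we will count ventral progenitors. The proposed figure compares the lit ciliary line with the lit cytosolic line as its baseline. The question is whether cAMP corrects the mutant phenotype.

That baseline is itself a treatment. Chronically activating abundant cytosolic bPAC can suppress the mutant's ventralisation, much as forskolin does. If both lines are rescued, the proposed figure could show little difference, and we would wrongly conclude that cAMP did nothing.

I will ask for a dark group for each line, plus the parental mutant in both light and darkness. We should use the F198Y variant, because leak from the wild-type enzyme would partly rescue the dark groups too. I will check those groups against the parent.

For each construct, my measure of rescue will be its dark ventral fraction minus its illuminated fraction, judged against the same change in the parent. I expect a drop with both constructs. Whether location matters is a separate question, which I will answer with the construct-by-light interaction and its confidence interval.

The support for this expectation is narrow, and gentler or shorter stimulation might still favour the cilium. If my colleague wants that claim, we will titrate light or expression downwards and measure ciliary and cytosolic cAMP alongside fate.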